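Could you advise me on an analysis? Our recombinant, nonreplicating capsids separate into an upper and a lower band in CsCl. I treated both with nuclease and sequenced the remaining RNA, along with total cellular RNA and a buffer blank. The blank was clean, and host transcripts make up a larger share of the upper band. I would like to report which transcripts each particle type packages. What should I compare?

The comparison you need requires new samples. Cellular RNA can reach those densities and resist nuclease without capsids, and it can dominate a band of nearly empty shells. Your blank checks reagents, while total RNA cannot show what survives purification.

Run equal numbers of mock-treated and producing cells through the whole procedure, ideally three times. From each mock gradient, collect both the upper and lower positions, visible material or not, because each density has its own background. Handle all fractions identically and record yields.

Test each band against its own mock in edgeR. Keep transcripts with at least eight times the mock's counts per million (CPM), adjusted p below 0.01, CPM above 1 in at least two libraries and mean particle log2 CPM above 0.5. Confirm by RT-qPCR on equal volumes, since plentiful construct RNA would depress host CPM.

Then use microscopy to check the upper band for full particles, and test whether disruption exposes candidates to nuclease, including mocks. Anything unenriched cannot be told from background, though it might still be captured nonselectively.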